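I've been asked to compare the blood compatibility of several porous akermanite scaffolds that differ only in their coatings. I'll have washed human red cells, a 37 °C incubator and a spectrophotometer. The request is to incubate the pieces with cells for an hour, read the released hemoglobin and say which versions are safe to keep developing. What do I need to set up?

I need a second set of tubes for the next day. Akermanite scaffolds can all look harmless after an hour, yet by 24 hours range from almost no lysis to roughly a third of the cells, depending on the coating. If I stop early, I could pass them all and wrongly say the coatings are equivalent.

So I'll prepare separate triplicates for 1 and 24 hours, with identical scaffold mass, volume and cell concentration. Each time gets its own untreated cells, water-lysed cells and cell-free scaffold blanks.

After pelleting the cells and respinning the supernatant, I'll take A as absorbance at 541 nm minus that at 700 nm, less the matching blank. Percent hemolysis is 100 × (A_sample − A_negative)/(A_positive − A_negative), all from one time point.

I'll also leave dilute lysate with and without each scaffold for 24 hours. If a scaffold lowers that signal, I'll count intact cells for it instead.

My report will show both times, and I'll choose which coatings to develop from the 24-hour values.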